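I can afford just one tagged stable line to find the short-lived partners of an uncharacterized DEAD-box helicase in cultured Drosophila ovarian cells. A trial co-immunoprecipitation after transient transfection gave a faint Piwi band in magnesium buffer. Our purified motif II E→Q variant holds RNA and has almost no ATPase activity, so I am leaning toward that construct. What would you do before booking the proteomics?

Make the full-length wild-type line. Neither RNA clamping nor lost ATPase activity proves protein trapping, and your variant could recover less Piwi.

Try halting release at lysis instead. Swap magnesium for 1 mM EDTA, add no ATP, bind for an hour at 4°C, and wash three times with EDTA present. Support for this comes from very few helicases, so compare Piwi per recovered bait against magnesium alone and magnesium with ATP or AMP-PNP, including untagged controls. Submit both nucleotide-free and nucleotide-supplemented samples, because each can retain partners that the other loses.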